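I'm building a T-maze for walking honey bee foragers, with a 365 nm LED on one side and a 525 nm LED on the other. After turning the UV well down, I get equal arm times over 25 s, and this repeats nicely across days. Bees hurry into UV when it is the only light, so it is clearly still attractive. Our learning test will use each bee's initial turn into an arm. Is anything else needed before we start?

Yes, count the initial turns in your existing recordings. I would expect green to take about two thirds, however quickly bees approach UV alone. The likely reason is that UV keeps its visitors longer, so you reached equal totals by making it recruit fewer. Such cancellation can repeat very reliably. Evidence across different mazes is thin, so check it as follows.

1. Graph the share of bees in each arm at every second. Green leading early and UV leading late is the warning sign.
2. Light each arm alone and compare the fractions that leave after entering.
3. Most importantly, recalibrate on the initial turn. Try several ratios, including brighter UV, fit the UV-first fraction against log ratio, and read off where it reaches one half.
4. Choose a tolerance, then confirm that the confidence interval from unused bees lies within it.

The new setting should leave surplus time in UV, although that prediction is untested. Don't tune the surplus away, as you would probably restore the turning bias. Compare trained bees with controls that have had the same light exposure.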